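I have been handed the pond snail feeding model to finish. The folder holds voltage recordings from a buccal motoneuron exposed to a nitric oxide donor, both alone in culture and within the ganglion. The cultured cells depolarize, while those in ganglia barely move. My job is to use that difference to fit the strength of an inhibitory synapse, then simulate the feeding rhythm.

That fit would credit the whole gap to inhibition. But buccal ganglia make nitric oxide, and if their supply already saturates this cell, I would be inventing a conductance. First I need ganglia incubated for one to two hours in 1 mM L-NAME plus 100 µM 7-nitroindazole, alongside time-matched vehicle controls. I will repeat the original donor dose and compare the voltage changes, after minus before. If blocking synthesis restores the depolarization, I will model a saturating background level. Otherwise, I will verify that the block worked before considering that synapse.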